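In cultured human glioblastoma cells, the 4-methylumbelliferyl heptanoate (MUH) viability assay misses a moderate effect of one compound while correctly detecting the strong toxicity of a close relative. After 24 hours with 4 mM dehydroascorbic acid (DHA), the oxidized form of ascorbate, MUH fluorescence barely changes, yet the protein stain sulforhodamine B (SRB) shows a drop of up to about half in the same wells. Cell counts in separate cultures also show an effect. For the much more toxic ascorbate, all three methods agree. The usual instinct is to confirm the dramatic drop and accept the flat curve, but it is the flat curve that needs a second readout.

1. Treat a flat MUH result for DHA as unresolved. Tight replicates, a working detergent control and agreement between assays for ascorbate cannot validate it, because detecting a near-total kill does not show that an assay detects a partial loss. MUH measures esterase activity, which tracks cell number only within its linear range and at constant activity per cell. The cause of the gap is unknown: the remaining cells may have more activity, or the signal may plateau, which could hide a moderate loss from any compound.

2. Read MUH, then run SRB on the same wells, since SRB reveals the effect that MUH misses. After 24 or 48 hours of treatment, a workable procedure is to wash with phosphate-buffered saline (PBS), incubate for an hour at 37 °C with 100 µg/mL MUH in medium without serum or phenol red, and read fluorescence at 460 nm. Immediately wash twice with cold PBS, fix in 10% trichloroacetic acid for 30 minutes at 4 °C, and continue with standard SRB staining. At 48 hours, the DHA effect is clearer by SRB, while MUH still barely changes.

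3. Express each readout as a percentage of its untreated control and compare the two, especially at the highest dose. An SRB drop beyond replicate scatter with flat MUH means that MUH is missing an effect.

4. Report both readouts, and base the conclusion on SRB when it falls and MUH stays flat. SRB measures attached cell protein, so it cannot separate killing from slower growth or detachment.

The same trend holds across several glioblastoma lines at high DHA concentration, and DHA remains far less toxic than ascorbate by either assay. Whether the gap extends to lower doses, other cells or other compounds isn't established, so a flat result there is not automatically safe. MUH alone is adequate for detecting ascorbate's strong toxicity in these cells. For DHA, plan SRB on the same wells from the start, and do not call it inactive on MUH alone.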